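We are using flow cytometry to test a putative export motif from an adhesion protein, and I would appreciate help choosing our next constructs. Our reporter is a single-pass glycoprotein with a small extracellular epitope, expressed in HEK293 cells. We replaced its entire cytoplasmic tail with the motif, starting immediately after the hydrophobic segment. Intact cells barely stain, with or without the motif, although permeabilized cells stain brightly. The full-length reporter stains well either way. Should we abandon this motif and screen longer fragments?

Surface staining arises only after a reporter has settled into the membrane, left the endoplasmic reticulum (ER) and reached the cell exterior. Failure at any stage produces the same dim population. Your replacement may have deleted lysines or arginines that hold the helix's inner end in place, preventing a functional motif from driving export. Longer fragments could supply such a residue by accident and mislead your screen.

Check the original junction first. If its basic flank is gone, compare the tailless reporter carrying nothing, the motif, the first native basic residue, or both. Add a neutral substitution to distinguish charge from distance, and keep the tag extracellular.

For each transfection, divide background-corrected surface staining by total staining in a permeabilized aliquot, then normalize to full-length reporter. Recovery only with both additions suggests that the junction masked the motif. Confirm ER exit through endoglycosidase H resistance alongside a PNGase F control.

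The evidence for this effect is limited to one receptor, but test it before discarding your candidate.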